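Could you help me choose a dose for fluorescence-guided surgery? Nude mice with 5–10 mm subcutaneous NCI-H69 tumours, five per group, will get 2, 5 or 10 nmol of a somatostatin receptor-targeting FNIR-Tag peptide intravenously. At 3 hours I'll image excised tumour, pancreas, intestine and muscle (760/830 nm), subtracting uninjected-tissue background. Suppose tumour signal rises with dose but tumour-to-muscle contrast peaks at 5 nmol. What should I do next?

Take 5 nmol forward as your working dose, provided its advantage is reasonably consistent across mice. Next, compare imaging times at that dose, for example 1, 3, 6 and 24 hours, and include a group given excess unlabelled peptide to confirm receptor-specific uptake. Then try guided resection with your intended surgical camera.

Contrast is what lets a surgeon see a boundary, once the signal is bright enough to detect. Your pattern is what you would expect as tumour receptors begin to saturate while nonspecific background keeps rising. The 10 nmol dose buys extra brightness at the cost of a less distinct tumour.

Absorption and scattering do differ between tissues, so might they have shifted the optimum? They would have to affect the dose groups differently. You are comparing the same tissues, over the same tumour size range, at the same near-infrared wavelengths, so attenuation should scale each group's ratio by about the same factor and leave the ranking intact. Emitted light is also exactly what the surgeon will see, so you don't need absolute probe concentrations to make this choice.

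Use the images you already have to calculate tumour-to-pancreas and tumour-to-intestine ratios at 5 nmol. Those tissues express somatostatin receptors and are the relevant backgrounds for abdominal surgery. Then choose the imaging time that gives the best contrast against them while keeping the tumour bright at exposures short enough for live imaging.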